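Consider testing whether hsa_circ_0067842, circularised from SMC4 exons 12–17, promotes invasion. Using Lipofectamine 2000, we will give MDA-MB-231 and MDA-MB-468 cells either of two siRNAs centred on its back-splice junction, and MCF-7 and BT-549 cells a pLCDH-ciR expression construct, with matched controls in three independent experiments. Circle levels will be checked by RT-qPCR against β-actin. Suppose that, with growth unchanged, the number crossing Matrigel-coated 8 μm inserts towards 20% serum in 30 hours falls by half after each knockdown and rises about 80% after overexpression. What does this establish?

Knockdown, plasmid expression and RT-qPCR were developed for linear messenger RNAs. They assume that a sequence identifies one transcript and that a construct makes the intended product. This circle shares its entire body with SMC4 mRNA, so only its back-splice junction provides the required uniqueness.

The first risk is therefore that the siRNAs also lower SMC4. A junction-centred guide, however, matches only about ten contiguous bases at either corresponding site in the linear message, generally too few for efficient Argonaute cleavage. Seed-mediated repression remains possible, but it would have to halve invasion with both guides, whose seeds are offset. Substantial loss of SMC4, a core condensin subunit, would also be expected to impair growth, which is unchanged. Nor would an siRNA artefact explain the opposite effect of a plasmid that cannot encode full-length SMC4.

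The second risk is that circularisation vectors also produce linear and concatemeric RNA, some of which junction qPCR can count as circle. This could overstate the amount of circle made. To overturn the interpretation, though, those by-products would have to promote invasion in two lines while a separate artefact suppressed it in two others. One activity of the circle explains both directions much more economically.

Provided junction-specific qPCR confirms the intended changes, the results support the conclusion that hsa_circ_0067842 promotes Matrigel invasion in these breast cancer lines, independently of growth. Measuring linear SMC4 with primers outside exons 12–17 and showing RNase R resistance would document specificity and circularity, and both are likely to agree with that reading. The experiment does not identify a mechanism, separate motility from matrix degradation, or establish an effect on metastasis in vivo.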